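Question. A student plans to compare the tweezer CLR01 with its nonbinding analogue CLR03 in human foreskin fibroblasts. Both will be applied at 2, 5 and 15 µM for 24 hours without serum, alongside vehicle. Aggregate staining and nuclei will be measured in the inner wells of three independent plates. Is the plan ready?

Model answer. Edge evaporation is of little concern, since only inner wells are measured. The design does trust an added substance to do nothing, and one that mimics the treatment conceals its effect. In splicing reporters, for instance, a "neutral" insert can suppress a splice site and make real suppressors look inactive.

For that to happen here, CLR03 would have to lower the signal itself. It can do so by reducing viability, but in these cells, with this medium and exposure, that occurs above about 16.7 µM, whereas CLR01 is tolerated to 50 µM. The highest planned dose is 15 µM, within both ranges. Run the plan as written, comparing the compounds dose for dose.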